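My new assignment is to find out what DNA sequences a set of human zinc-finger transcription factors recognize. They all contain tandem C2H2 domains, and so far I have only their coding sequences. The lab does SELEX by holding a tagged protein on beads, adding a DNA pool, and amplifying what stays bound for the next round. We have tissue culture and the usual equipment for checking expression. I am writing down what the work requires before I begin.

My instinct is to let human cells make human proteins, since they ought to fold them and supply zinc properly. For these arrays, that instinct would cost me most of the obtainable motifs. Wheat germ extract pays off about half the time, human lysate closer to a sixth of the time, and E. coli-based translation about a tenth. The source mostly determines whether a motif appears at all, so I will begin with wheat germ. Freedom from human chromatin and binding partners might explain its edge, but that is speculation.

The bench work has six parts.

1. I build N-terminal eGFP fusions in an SP6 wheat germ vector, covering large factors with both complete and array-only inserts.
2. I set up enough high-yield coupled transcription-translation mix to supply 5 µL to every selection at every round.
3. I attach anti-GFP antibody to protein G magnetic beads, taking 1 µL of slurry for each selection.
4. After blocking beads and plates for 15 minutes with BSA and washing, I let the protein attach for an hour at room temperature. Another wash clears extract and template DNA.
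5. I give the DNA pool an hour to bind under mild conditions, with added zinc, roughly 140 mM KCl and pH 7, and then wash repeatedly.
6. I finish each amplification with an additional cycle containing fresh primers and nucleotides, then digest single-stranded material with mung bean nuclease.

It will be tempting to treat a green tube and a clean blot as success. They only rule out failed expression. My real test is an enriched motif that holds up in a separate assay or, lacking one, a replicate. Genuine motifs can depart from recognition-code predictions, and different finger subsets can produce more than one.

The threefold gain over lysate is not firmly pinned down and could be smaller in other families. I can measure it by counting reproducible motifs from matched constructs, with known binders, in a single batch. Tissue culture remains my second attempt for failures and for factors that may depend on mammalian modifications or partners. Some may never show a preference.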